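"Contaminant, so irrelevant" is the quick verdict on a species detected only after gut bacteria are sorted with a sugar-binding protein. But sorting concentrates rare binders, and even contaminants may bind specifically. Requiring detection beforehand loses both.

"Unlabelled, so unaffected" is as unsafe for neurons given tetanus toxin and a fluorescent reporter, since transmission can stop at expression levels too faint to image. Either criterion consistently overlooks one class of true positives.

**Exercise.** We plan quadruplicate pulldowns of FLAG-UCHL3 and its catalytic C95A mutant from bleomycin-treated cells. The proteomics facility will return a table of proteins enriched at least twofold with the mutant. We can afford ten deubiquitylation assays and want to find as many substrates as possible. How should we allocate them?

**Solution.** Allocation comes after an automatic cut, and no ranking can restore what that removes. Substrates favouring active enzyme are our scarce bacteria or unlit neurons. Although evidence is limited, C95A loses the in vitro substrate Ku80 while wild type binds it, probably because the mutant is jammed with free ubiquitin. All ten assays could go to poorer prospects.

Add tag-only samples and request the unfiltered data. Call hits from wild type versus tag independently of mutant versus tag, retaining consistent wild-type-only binders as candidate substrates. Then blot a pilot for ubiquitin. If strong 8–17 kDa bands are specific to C95A, give those wild-type-only binders most of the assays. Otherwise, spread the ten across both lists.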